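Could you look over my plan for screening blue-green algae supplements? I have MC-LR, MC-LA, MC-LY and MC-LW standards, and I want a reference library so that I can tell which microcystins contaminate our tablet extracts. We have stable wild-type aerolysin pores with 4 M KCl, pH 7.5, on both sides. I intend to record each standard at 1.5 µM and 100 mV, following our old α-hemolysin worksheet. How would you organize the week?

Cut your final cis concentrations to 50 nM for MC-LR and MC-LA and at most 25 nM for MC-LY and MC-LW, and record all four at 160 mV. Aerolysin catches microcystins readily and can keep them for hundreds of milliseconds. At 1.5 µM, expect two-level blockades that often stick and cannot serve as references. At 100 mV, MC-LY and MC-LW also leave too slowly to give enough events.

Spend the first day watching raw traces. Each event should drop to one level and return to baseline. If events step or persist, dilute and verify the voltage. If they are clean but infrequent, keep recording.

Next, gather over 500 events per standard, using at least three pores. Calculate blockade as 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current, and fit Gaussians to locate the peaks.

Finish with the extracts, confirming each peak by spiking one standard at a time. Performance in tablet extracts is not established, so check a dilution series and spike recovery.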